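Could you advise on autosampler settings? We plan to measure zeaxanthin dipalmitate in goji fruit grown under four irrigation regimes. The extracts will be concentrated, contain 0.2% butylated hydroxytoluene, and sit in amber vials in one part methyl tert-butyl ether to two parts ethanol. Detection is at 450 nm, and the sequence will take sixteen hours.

Most people would worry about light and oxidation, but your amber glass and antioxidant already address those. I would think about the temperature of that long wait. Components of a mixture tolerate heat and cold differently, so a conventional setting can remove one while the sample seems unchanged. Mosquito researchers meet this when they heat plasma for artificial blood meals: the insects still feed, but some normal gene responses disappear.

For you, the convention would be a cold tray, and the casualty would be the very apolar diester, though by a different route. It probably crystallizes slowly, even in your solvent. Expect something like a tenth of the signal to go each hour at 10 °C, enough to invent an irrigation effect from run order.

So leave oxidation to the antioxidant and run the tray at 20 °C, where this ester stays stable for roughly a day. Keep the residues dry at −20 °C and dissolve them only when you are ready to load. As a rehearsal, inject your most concentrated extract on entry and hourly for sixteen hours, looking for a flat plot of area against time.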